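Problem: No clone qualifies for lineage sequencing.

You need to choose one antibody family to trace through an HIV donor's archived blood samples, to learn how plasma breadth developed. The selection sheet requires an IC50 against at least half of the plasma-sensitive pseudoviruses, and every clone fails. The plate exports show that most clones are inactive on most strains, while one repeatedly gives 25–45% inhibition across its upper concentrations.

Likely cause: The rule may be rejecting the right family. A clone can share the plasma's target yet neutralize too small a fraction of virions to have an IC50.

Remedy: Redo the ranking before committing samples.

1. Fit inhibition against concentration c as T/[1 + (m/c)^h], estimating plateau T, midpoint m and slope h.
2. Where several plateaus fall around or below half, score the entire panel by absolute IC20, which is m × [20/(T − 20)]^(1/h). Accept only reproducible dose responses with T above 20 that reach 20% at tested doses.
3. Verify under matching conditions that irrelevant antibody yields no IC20 and weak neutralizers remain narrow. Raise the cutoff above any control noise, and never adjust it to favor a match.
4. Prefer the clone whose sensitive strains overlap the plasma's and whose IC20 has a strongly negative Spearman correlation with ID50. Resistant strains tie for weakest.
5. Check that epitope mutants resisting that clone also lose plasma sensitivity.

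Record maximum inhibition and IC20, IC50 and IC80 breadth. This approach is not widely validated, and more potent family members remain a hypothesis until expressed and tested.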